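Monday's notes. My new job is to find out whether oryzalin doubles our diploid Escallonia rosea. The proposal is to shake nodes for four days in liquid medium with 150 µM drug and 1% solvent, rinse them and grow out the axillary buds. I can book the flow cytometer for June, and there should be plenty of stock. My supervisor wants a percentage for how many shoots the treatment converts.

Most people would treat everything and divide polyploids by shoots tested, and that was my first thought too. But a few tetraploids and mixoploids appear when E. rosea is shaken with solvent and no drug. That is known from one accession, so I need to check ours. A modest yield might owe nothing to oryzalin, and there is no established rate that I can simply deduct.

Why does it happen? Stress from the shaking and solvent is plausible but untested. The stock might already contain polyploid cells, or they might arise during normal regrowth. The cause is unsettled, but that doesn't alter my design, since a matched control covers all three possibilities.

First, I'll cut nodes from a single stock and assign them by random number to 0, 50, 150 and 250 µM, with several jars each. Every jar gets 1% solvent, four days of shaking and the same regrowth conditions. The zero matters most. If yield levels off from 50 µM onward, nothing else will reveal a drug effect.

Second, I want about 60 controls alive at scoring. Shaken nodes can die in large numbers, so I'll cut generous spares.

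Third, I'll run one shoot from each survivor in every group, recording tetraploids and mixoploids in different columns.

Fourth, for each column I'll subtract the control proportion from the treated proportion and calculate a 95% confidence interval, allowing for differences among jars. If all 60 controls are diploid, our background is probably under 5%, and a yield far above that will need little adjustment. If some are polyploid, I'll know we have a background to subtract, though not where it came from.

Finally, I'm fixing the reporting rule now. Oryzalin gets credit for a clear excess over the control or a clear climb with dose. With neither, I'll write that we recovered polyploids and that its contribution is unresolved. I'll add the drug-free jars to the media order today.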